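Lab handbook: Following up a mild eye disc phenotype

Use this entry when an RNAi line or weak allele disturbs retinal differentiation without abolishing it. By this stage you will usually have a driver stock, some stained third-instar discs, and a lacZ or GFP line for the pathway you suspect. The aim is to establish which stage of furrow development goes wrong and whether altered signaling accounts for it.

Steps 1 to 3 matter most, because the reporter can change the defect you are trying to explain.

1. Raise four groups at one temperature, preferably as siblings: driver only, driver plus reporter, driver plus RNAi, and driver plus both. For an allele, substitute the mutant for the RNAi. Healthy discs can absorb a disturbance that overwhelms weakened ones, so normal reporter controls are insufficient. Look up whether the insertion interrupts a gene or adds regulatory DNA.

2. Score every group by Elav and morphology, so that all share one readout. Record the fraction with a furrow, eye field area, and the Elav-positive share of that area.

3. Compare each knockdown with its matching control. If the effect depends on the reporter, regard that chromosome as a modifier. For example, dpp-lacZ can make a slow furrow look like one that never started. Nobody knows how common such interactions are, so check each combination.

4. Name the defect from discs lacking the reporter. Posterior medial photoreceptors establish initiation, while trailing edges suggest poor lateral reinitiation. Milder knockdown at 18°C may reveal the pattern.

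5. Stain reporter-free discs for phospho-Mad to read Dpp activity without the insertion. If it is normal, examine Wingless, which opposes Dpp. Any new reporter needs the same checks.

6. Ask whether disc size and mitotic counts follow severity, and whether blocking apoptosis with P35 helps. Even a cell-cycle gene may affect differentiation separately from growth, although that separation may disappear with stronger depletion.

7. Confirm the reporter-free defect with an independent RNAi and a rescue transgene to guard against off-target effects.

Accept the reporter for these conditions if severity is the same with and without it and the phenotype could still worsen. A maximal defect would conceal enhancement.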